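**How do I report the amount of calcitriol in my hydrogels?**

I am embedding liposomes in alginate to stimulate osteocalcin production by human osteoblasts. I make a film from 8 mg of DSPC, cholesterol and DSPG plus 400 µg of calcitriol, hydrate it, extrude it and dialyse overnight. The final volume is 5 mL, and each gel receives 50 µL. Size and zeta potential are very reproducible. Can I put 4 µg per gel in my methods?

The usual calculation divides drug input by final volume, on the reasoning that anything so lipophilic must stay in the membrane. That assumption fails for calcitriol in DSPC and cholesterol, where you should expect to lose around 98% during extrusion and dialysis. Your gels probably contain closer to 0.08 µg each.

The main phospholipid is what matters most. Unsaturated DOPC retains about 60%, possibly because its looser chains make room for the drug. Making DSPC vesicles cationic brings no such gain. Your reproducible size and zeta readings offer no reassurance, since they look much alike at either loading.

Here is how I would proceed.

1. Swap DSPC for DOPC, unless your application depends on rigid vesicles.
2. Predict the stock in µM by multiplying 2.4 by the input in µg and the retained fraction, then dividing by the final mL. Yours comes to about 4 µM at 0.02 or 115 µM at 0.6. The latter supplies about 2.4 µg per gel.
3. Make sure your largest dose fits into the gel at a lipid level the osteoblasts tolerate.
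4. Take a sample ahead of extrusion and another once dialysis ends, noting the batch volumes. Analyse both for calcitriol and lipid by reversed-phase HPLC.
5. Convert concentrations to total amounts, and calculate 100 × amount after / amount before for each. Drug recovery far below lipid recovery means poor loading. Matching losses point to vesicles left behind in the equipment.
6. Report the measured µg/mL × 0.05 mL as the amount added per gel. Assay each batch, and repeat the assay if it has been stored.
7. Cast comparison gels with free calcitriol and with empty liposomes at equal lipid content.

Please don't publish my percentages as your loading. Support for them is limited, and other cholesterol levels, drug ratios or cleanup methods could change them. Step 5 gives you the figure for your own preparation.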